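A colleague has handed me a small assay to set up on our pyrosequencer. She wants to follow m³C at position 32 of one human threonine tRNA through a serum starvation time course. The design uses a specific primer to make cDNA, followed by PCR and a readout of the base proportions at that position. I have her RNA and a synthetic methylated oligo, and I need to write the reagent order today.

Only cDNAs that get past m³C will amplify, and only miscopied ones will reveal it. I'll order ProtoScript II and use the accompanying buffer, 1 mM dNTPs and 10 mM DTT at 42 °C for an hour, adding 16 hours at 35 °C for tRNA. Reputations for fidelity or m¹A bypass would mislead me, since this M-MuLV enzyme typically halts less than HIV-1 RT and misreads m³C a bit more than HIV-1 RT or RT-1306. That may depend on sequence and buffer, so I'll first check full-length yield and C-to-T conversion on the oligo.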